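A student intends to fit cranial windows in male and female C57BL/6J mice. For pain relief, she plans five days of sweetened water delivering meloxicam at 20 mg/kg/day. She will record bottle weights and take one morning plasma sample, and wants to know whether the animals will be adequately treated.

**What would her measurements miss?**

They would miss levels falling below the estimated therapeutic range by evening. Five days of this dosing also inflames the gut even without surgery, and some mice, usually females, become gravely ill.

**Could she inject meloxicam repeatedly instead?**

She shouldn't. Repeating 10–20 mg/kg can cause ulcers or death, and lower doses haven't been shown to give safe, unbroken coverage.

**What should she do?**

She should pilot carprofen, which is steadier though not necessarily more effective, and adopt it once morning and evening levels, daily weights, pain scores and gut histology are satisfactory.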